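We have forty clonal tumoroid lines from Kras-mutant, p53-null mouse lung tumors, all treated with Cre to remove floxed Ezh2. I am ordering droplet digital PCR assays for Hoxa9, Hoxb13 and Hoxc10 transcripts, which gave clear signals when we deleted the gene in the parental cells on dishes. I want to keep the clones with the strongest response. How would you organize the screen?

A quick run of that panel could label every true knockout a failure. Hox genes respond on dishes, but Ezh2-null lung tumoroids retain H3K27me3 at those promoters and leave them off. A more sensitive instrument will not help, and ranking clones on a few stray droplets would select noise.

First, classify clones by EZH2 protein and global H3K27me3. Then rebuild the panel around lung lineage genes that lose the mark, starting with Foxp2, and compare each clone with wild-type tumoroids in the same medium.

Keep one Hox assay, with RNA from your null monolayers to prove that it works. Examine absolute copies against no-template and no-reverse-transcriptase wells, and record background signal as unexpressed without calculating a ratio.

Before ranking on any new marker, check that its H3K27me3 falls at least twofold in null tumoroids and that only catalytically active EZH2 represses it again. Include a Hox promoter in the chromatin assay. The evidence for retention is confined to one mouse model, and your medium could affect it.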